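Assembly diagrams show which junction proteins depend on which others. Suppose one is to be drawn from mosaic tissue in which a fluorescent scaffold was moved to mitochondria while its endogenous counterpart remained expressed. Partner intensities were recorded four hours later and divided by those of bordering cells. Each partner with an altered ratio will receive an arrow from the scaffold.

The four-hour delay is long enough to erase real arrows, because displaced partners can regain membranes within one hour. Bordering cells may also share the displacement, pushing ratios toward one.

Before drawing anything, resample from the end of induction at hourly intervals. Trace cytoplasmic intensity away from each clone edge, and divide by the distant baseline. Neither endogenous scaffold nor normal localization in a null justifies omitting an arrow, since sudden sequestration can override the former and exceed the latter. How widely this applies is unknown, so check several tagged-to-untagged ratios.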